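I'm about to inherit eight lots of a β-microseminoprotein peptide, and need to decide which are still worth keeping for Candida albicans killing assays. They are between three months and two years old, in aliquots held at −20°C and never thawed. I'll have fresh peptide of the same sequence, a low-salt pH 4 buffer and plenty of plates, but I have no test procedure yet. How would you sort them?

Freeze–thaw damage is what people usually fear in inherited stocks, but aliquots that have never been thawed haven't been through those cycles. The harder problem is that you must infer the condition of a material from its performance. Poor performance can come from permanent damage, or from a removable inhibitor sitting on the molecule, and the two look alike until you try removing it.

Calcium binds this peptide and stops it killing. Stored lots can seem dead even at pH 4 in buffer made without calcium, probably because traces are already on the peptide. A simple comparison with buffer would thus undervalue your collection, and you can't correct by age, as the rate of loss isn't known.

EDTA can recover the hidden activity, so build it into the test from the start. Put about 10,000 cells in each tube, matching volume and pH. For each lot, run replicates of 25 µM peptide alone and of 25 µM peptide premixed with 25 µM EDTA. All eight can share a buffer control and a 25 µM EDTA control. Use the fresh peptide to set the pass mark, and run it with EDTA as your positive control.

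Plate after four hours at 37°C. Judge peptide alone against buffer, and each premix against EDTA alone, so that chelator toxicity isn't credited to the peptide. A pass in either comparison earns a lot its place, with a note on the box if it needs EDTA. Give the rest a try at twofold molar excess, with a corresponding control, and let them go only if they keep failing while the positive control kills and EDTA alone doesn't.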